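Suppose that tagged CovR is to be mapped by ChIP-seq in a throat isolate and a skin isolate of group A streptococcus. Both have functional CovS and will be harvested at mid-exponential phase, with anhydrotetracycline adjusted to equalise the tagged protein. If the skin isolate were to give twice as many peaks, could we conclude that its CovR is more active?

The design equalises how much protein is present, although that protein exists in two states. When the states prefer different targets, changing their ratio redistributes binding, and the number of targets detected need not follow activity at all.

Here the states are phosphorylated and unphosphorylated CovR, and the phosphorylated fraction can differ about fivefold despite functional kinases. The direction of the effect has to be learned for each regulator. With CovR, lower phosphorylation can weaken virulence-promoter peaks while producing more peaks overall, many outside promoters. The skin isolate might therefore be the less phosphorylated one, and each list might omit sites that the isolates share. Laboratories have not all seen the same behaviour, so it must be checked in this pair.

The conclusion does not follow, because equal abundance does not make the lists comparable. Run replicates of both isolates at a low and a high dose, such as 50 and 200 ng/ml, with untagged and uninduced controls. Separate cold, unboiled extracts from each condition on Phos-tag gels beside a heated control, and divide shifted signal by shifted plus unshifted signal. Using the same thresholds throughout, accept as shared any site that passes in each isolate at either dose. Finally, plot one isolate's enrichment against the other's for every site, with separate plots for promoters and other sites, and see whether weaker promoter binding accompanies the lower measured fraction.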